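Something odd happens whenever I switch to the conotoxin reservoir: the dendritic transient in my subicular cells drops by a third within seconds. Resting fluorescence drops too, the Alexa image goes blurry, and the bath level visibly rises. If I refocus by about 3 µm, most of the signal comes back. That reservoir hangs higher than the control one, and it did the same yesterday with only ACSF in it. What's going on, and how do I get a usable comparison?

This is a focus shift from mismatched flow. The higher reservoir runs faster, raising the bath and moving the slice. The ACSF-only result and recovery on refocusing show that toxin isn't needed to explain it.

Match the fluid heights, then adjust both lines to the same measured flow, around 2 mL/min. Set the suction to hold the level steady and anchor the slice well. If mismatch persists, use one pump or add toxin to a single recirculating reservoir.

Repeat ACSF-to-ACSF switches until the transient stays within baseline variability. Then refocus on the Alexa image before each measurement and report ΔG/R, which tolerates small residual shifts. Allow 10 to 15 minutes for toxin block, compare with time-matched sham switches, and exclude the earlier defocused trials.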